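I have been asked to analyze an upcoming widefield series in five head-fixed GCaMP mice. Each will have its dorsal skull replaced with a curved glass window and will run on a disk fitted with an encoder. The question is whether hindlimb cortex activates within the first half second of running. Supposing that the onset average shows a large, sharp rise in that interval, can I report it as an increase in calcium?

The glass window is the detail that matters here. Through cleared, intact skull, even calcium-insensitive GFP brightens quickly when a mouse starts running. In that preparation, I would need matched GFP-only mice to tell how much of an early rise to believe.

Replacing the skull with glass largely removes that fast artifact. The slow dimming survives under glass, and it would matter if I were asked about suppression later in the bout. My question concerns only a large rise in the first half second, so the ordinary reading applies.

I will take running onsets from the encoder, keep those preceded by a still period, and use that period as the baseline F₀. For hindlimb cortex, I will calculate (F − F₀)/F₀, apply our usual processing, and average the aligned bouts within each mouse. Then I will summarize the first half second across the five animals.

If the rise is as large and sharp as supposed, I will report it as mainly calcium and conclude that hindlimb cortex activates at running onset.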